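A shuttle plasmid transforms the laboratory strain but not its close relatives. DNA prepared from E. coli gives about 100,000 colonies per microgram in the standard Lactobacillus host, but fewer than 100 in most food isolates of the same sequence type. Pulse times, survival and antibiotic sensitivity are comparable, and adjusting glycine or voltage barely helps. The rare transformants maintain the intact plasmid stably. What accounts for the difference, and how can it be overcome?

The most likely cause is restriction of the incoming DNA. The food isolates probably have restriction-modification systems that the laboratory strain lacks, as standard hosts tend to be chosen for transforming well. These systems often lie on mobile elements, so they vary within a sequence type. Comparable pulses and survival argue against an electrical problem, and stable transformants show that the plasmid replicates once it escapes cutting.

The quickest test is to extract plasmid from a rare transformant and electroporate it into the untransformed parent, alongside an equal amount from E. coli. Compare amounts on a gel, since native plasmids inflate the reading. A rise of a hundredfold or more strongly supports restriction.

The remedies, in order of effort, are these:

1. Use plasmid recovered from that isolate, which should also work in relatives with the same methylation pattern.
2. Prepare DNA from a dam and dcm negative E. coli strain. This helps when the barrier attacks methylated DNA, as type IV systems do, and is worth including in the first test. Passage through Lactococcus lactis is an alternative if the replicon permits.
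3. Methylate the plasmid in vitro using isolate cell extract and S-adenosylmethionine, with EDTA to suppress nucleases.
4. Identify methylated motifs by PacBio or nanopore sequencing and compare the predicted systems with REBASE. Then remove those sites from the plasmid, or express the matching methyltransferases in E. coli, including the specificity subunit for type I systems.
5. Delete the restriction gene in any isolate that will become a routine host. Keep the methyltransferase, since losing methylation can change the expression of some genes. For the same reason, confirm expression results from the laboratory strain in a food isolate.

If DNA from the same isolate does no better, cure a transformant and transform it again. High efficiency would mean that the first round selected a permissive variant, itself a useful host. Otherwise, look for an incompatible resident plasmid or heavy exopolysaccharide, and try another replicon or extra washes.

When only a few transformants are needed, pooling several pulses with 1 to 5 µg of desalted DNA each may be enough.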